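Two dyes attached to the protein EF-Tu report whether it is open or compact. After freezing and thawing, even in glycerol, some aliquots develop a spurious signal that inflates the compact count. The cause is unknown, and never-frozen protein is needed to expose it.

Frozen spores of a worm parasite can go on infecting an easy host while failing in a difficult one, so its host range looks too narrow. They probably weaken in storage, whether from cold or from age.

These cases share a pattern, though not necessarily a mechanism: material that has been through a standard temperature treatment is mistaken for fresh.

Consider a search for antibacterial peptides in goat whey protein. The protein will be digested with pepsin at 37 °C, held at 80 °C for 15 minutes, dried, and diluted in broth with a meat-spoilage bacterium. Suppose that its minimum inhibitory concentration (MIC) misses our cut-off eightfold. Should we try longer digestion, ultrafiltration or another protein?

All three options assume that the tested powder represents the original digest. As with the thawed aliquots, nobody has checked what the temperature step changed. The spores suggest the likelier direction: activity would be lost, and an adequate candidate rejected.

Lactoferrin shows that the loss can be large enough. Its pepsin digest can be roughly twenty times less antibacterial after heat inactivation than after a pH stop, despite the heat stability of its peptide lactoferricin. Whether goat whey behaves likewise needs testing.

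Repeat the digestion, therefore, and stop half by stirring in 1 M NaOH to a steady pH 8.0. Heat the other half, equalise pH and salt, and assay both unfractionated. A heated MIC at least fourfold higher across independent digests suggests real loss. Apply the cut-off to the unheated half.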